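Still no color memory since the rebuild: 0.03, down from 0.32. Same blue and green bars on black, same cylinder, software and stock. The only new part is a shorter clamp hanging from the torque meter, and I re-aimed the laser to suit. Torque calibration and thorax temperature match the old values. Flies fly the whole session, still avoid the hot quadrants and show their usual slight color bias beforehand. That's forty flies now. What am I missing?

You're probably missing the fly's height. A shorter clamp hanging from the same meter lifts the fly, so the bars now sit lower in its visual field. At a 50 mm radius, for example, 10 mm shifts them about 11 degrees. On black, colored bars tend to be learned best about 20 degrees above the eye's equator, and memory can vanish at or below eye level. Everything else can look normal, because escaping heat needs no memory and a spontaneous bias only shows that the bars look different.

Measure the difference between the clamps, then lower the meter or raise the cylinder by that amount. The best angle may vary between rigs, so your old geometry is the target. Raising the cylinder, along with its illumination, is the cleaner test because it leaves the clamp and laser alone. Interleave about 20 flies at each height, punishing blue in half and green in half. That should reveal a return to around 0.3.

If height doesn't rescue it, I'd check these in order:

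- The new clamp may hold the fly at a different pitch or off center, or bring the meter body into its view. Tilting the head up also lowers the frontal bars in its visual field. Compare a side photograph with any old ones, restore the angle, and check that nothing hides or reflects the bars.

- The laser may hit a different spot. Matching thorax temperature doesn't guarantee the same head heating or rate of warming. Restore the old angle and spot size, and compare training scores and escape times with your old records. Slower escapes would move this to the top of my list.

- The clamp may have changed the meter's dynamics, which static calibration would miss. Look for ringing or altered torque spikes in the raw traces, and tighten or damp the mount.

The fallback is to refit the old clamp with the old laser aim. If even that fails, run black upright and inverted Ts on white to see whether the problem extends beyond color. Once memory returns, make a gauge for eye height relative to the bars and use it after every hardware change.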